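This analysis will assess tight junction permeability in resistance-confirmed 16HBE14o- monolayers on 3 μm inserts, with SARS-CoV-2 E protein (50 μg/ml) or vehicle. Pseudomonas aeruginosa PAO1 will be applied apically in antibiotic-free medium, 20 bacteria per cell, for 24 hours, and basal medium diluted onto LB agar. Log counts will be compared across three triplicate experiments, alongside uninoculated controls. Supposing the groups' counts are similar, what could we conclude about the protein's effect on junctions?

Basal counts report junction permeability only if the control monolayer stays alive and keeps most bacteria out, and if the number recovered reflects the number that crossed. Neither is likely here.

The first question is whether the cells will survive. PAO1 grows well in antibiotic-free culture medium, doubling roughly every 30–60 minutes, so 20 bacteria per cell become thousands within hours. It injects cytotoxic effectors and secretes proteases, and at this dose it can be expected to kill and detach much of the monolayer well before 24 hours. Motile bacteria then pass readily through the gaps and the 3 μm pores. Sharing this damage between groups does not cancel it, because it removes the very barrier being compared. Resistance measured beforehand shows only that the layer began intact, and uninoculated inserts will not reveal bacterial killing.

Bacteria that cross also multiply in the basal medium. Even if E protein let them through hours earlier, both chambers could reach a similar plateau by the next day. Similar counts are therefore expected whether or not the protein loosens junctions.

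The assay will instead be sampled over the first few hours, using a lower inoculum if needed, within a window where LDH release and resistance show that infected vehicle controls remain intact. Cell-free inserts will define maximum passage. Junctions will be assessed directly in bacteria-free inserts by resistance, fluorescent dextran flux and ZO-1 staining, with viability measured to distinguish opening from killing by the protein preparation.

Similar 24-hour counts would allow no conclusion about the protein's effect on tight junctions. They would most likely mean that Pseudomonas had destroyed the barrier and overgrown in both groups, and will not be reported as evidence of no effect.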